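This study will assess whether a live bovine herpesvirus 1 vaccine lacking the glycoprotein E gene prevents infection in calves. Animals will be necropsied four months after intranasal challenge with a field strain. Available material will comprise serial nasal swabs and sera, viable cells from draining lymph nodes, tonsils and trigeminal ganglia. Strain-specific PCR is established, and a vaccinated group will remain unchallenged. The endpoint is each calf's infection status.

Glycoprotein E (gE) is encoded only by the challenge strain, so immune memory against it can reveal an infection that PCR missed. Negative swabs and tissues alone will therefore not qualify a calf as uninfected.

We will stimulate lymph node cells with overlapping gE peptides from the deleted region and measure cytokine-positive T cells, subtracting the medium-only percentage. We will also stain fixed tissues for gE and score them blind alongside known positive and negative sections. Latent virus is not expected to make gE, so T cells will be tested whatever the staining shows. Standard gE serology and PCR of ganglia will accompany these assays.

Calves with confirmed challenge-virus shedding will be classed as overtly infected. Those with only reproducible gE responses, staining or trace challenge DNA will be reported separately as probable controlled infections. Those with valid negatives throughout will be described as showing no evidence of infection, and incomplete negatives will be indeterminate.

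The accuracy of the cellular and staining assays is unestablished here. We will check them in unchallenged vaccinees and known infected calves.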